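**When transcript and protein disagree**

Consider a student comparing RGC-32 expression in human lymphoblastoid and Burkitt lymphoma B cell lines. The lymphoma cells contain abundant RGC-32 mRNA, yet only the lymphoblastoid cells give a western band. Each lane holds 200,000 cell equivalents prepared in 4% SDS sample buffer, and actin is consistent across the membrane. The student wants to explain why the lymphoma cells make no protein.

The conclusion is premature. SDS alone can underreport RGC-32 regardless of how consistent actin appears. Including 300 mM NaCl can expose weak expression in apparently negative B cells and intensify the band in positive ones. The lines still differ, but in degree. This behavior is known only qualitatively, and its mechanism, optimal salt concentration and relevance to other proteins remain unsettled.

The student should therefore halve each washed culture and lyse the halves in sample buffer with or without 300 mM NaCl, at about 50 µL per million cells. After identical sonication and heating, equal cell equivalents are blotted together. Whole, unsaturated bands are normalized to actin. A reproducible improvement, verified by knockdown, justifies salt in all subsequent samples. Otherwise, the standard buffer stands, and blank lanes mean only that protein was undetectable under those conditions.

Proteasome inhibition and cycloheximide chases belong after this check, because changes beneath the detection limit cannot be seen. Scarce, stable protein that does not accumulate upon inhibition then suggests reduced translation, without measuring it directly.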